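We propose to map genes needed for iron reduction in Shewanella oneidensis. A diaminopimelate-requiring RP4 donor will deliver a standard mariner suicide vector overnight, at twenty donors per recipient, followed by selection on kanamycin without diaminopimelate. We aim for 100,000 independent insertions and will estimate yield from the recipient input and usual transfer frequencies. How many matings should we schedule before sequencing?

Donor carry-over would be most reviewers' concern, but these donors cannot grow on the selection plates.

My concern is that the schedule assumes a forceful setting has no cost. Past an optimum, extra force often brings losses that outweigh its gains. Moderate centrifugation clears platelets that inflate a plasma lipid measurement, for instance, but long, hard spins raise the reading again, possibly by squeezing red cells.

The forceful setting here is the donor excess. If it kills recipients, the calculation will overestimate yield and too few matings will be booked. Genes missed by a thin library could then look essential.

Standard vectors carry no entry exclusion, so surplus RP4 donors can kill Escherichia coli through repeated mating. Expressing trbK from the delivered DNA protects those recipients, but neither effect should be assumed for Shewanella or this ratio. Please pilot vectors with and without trbK inside the transposon, under expression signals active in Shewanella. Use 1:1, 10:1 and 20:1 in triplicate, with a donor-free survival control. Then schedule from the unique insertions per mating in the best condition.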